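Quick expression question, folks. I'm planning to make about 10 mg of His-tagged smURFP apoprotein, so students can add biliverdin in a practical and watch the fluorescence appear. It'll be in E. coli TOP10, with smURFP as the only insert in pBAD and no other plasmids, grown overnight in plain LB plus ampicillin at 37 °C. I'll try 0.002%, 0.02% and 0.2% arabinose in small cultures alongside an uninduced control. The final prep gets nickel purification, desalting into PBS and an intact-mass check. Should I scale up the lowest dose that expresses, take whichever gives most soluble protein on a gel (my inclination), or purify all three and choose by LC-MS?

A strong soluble band at the expected size would normally mean plenty of usable apoprotein, but the same band could come from protein that already carries its chromophore, leaving the students nothing to watch. That would require a source of biliverdin. TOP10 is a K-12 strain without a conventional biliverdin-producing heme oxygenase, the plasmid supplies none, and plain LB provides no meaningful amount of the pigment. Appreciable preloading is therefore implausible at any arabinose dose.

A host protein could also run near 15 kDa, but it would appear in the uninduced lane, and the final intact mass will establish identity. Chemically modified smURFP is another possibility. TOP10 does not catabolize arabinose, so this reducing sugar persists overnight, and some glycation is conceivable at the highest dose. However, the practical needs only protein that binds biliverdin and lights up, and a minor population with modified surface amines is unlikely to prevent that. Soluble but misfolded protein would look the same on a gel too, although smURFP was evolved in E. coli and is a stable protein that attaches biliverdin without a lyase. Comparing three preparations by denaturing LC-MS would say little about folding in any case.

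A weak soluble band, conversely, could reflect either too little induction or so much that the protein aggregates at 37 °C. The hundredfold arabinose range gives room to escape both, and judging the soluble fraction selects the best compromise whichever is responsible. Even a modest yield would only mean growing more culture to reach 10 mg. Colourless pellets would be no sign of failure, since the apoprotein should be colourless.

Choosing the lowest dose that expresses would thus sacrifice yield without a clear benefit, while three purifications would spend time resolving differences unlikely to affect the demonstration. Scale up whichever dose gives the most soluble protein on the gel, and finish with the nickel purification, desalting and single intact-mass check already planned.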